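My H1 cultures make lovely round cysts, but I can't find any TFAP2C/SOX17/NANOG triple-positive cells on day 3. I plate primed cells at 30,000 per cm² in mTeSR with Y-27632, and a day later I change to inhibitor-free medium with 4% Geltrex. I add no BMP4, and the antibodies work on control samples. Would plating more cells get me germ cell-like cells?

Cultures like yours arise when matrix arrives a day after plating, which yields epiblast-like or amniotic cysts without germ cell-like cells. Plating more cells will not fix that. Instead, add cold-mixed 4% Geltrex in mTeSR 2 hours after seeding, keeping 10 µM Y-27632 in it. Drop the inhibitor 24 hours after seeding and refresh the Geltrex medium daily. Amnion-like cells should then induce germ cell fate nearby, making a few percent of all cells triple-positive on day 3. The ideal hour is uncertain, so run 12-hour and 24-hour wells alongside.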